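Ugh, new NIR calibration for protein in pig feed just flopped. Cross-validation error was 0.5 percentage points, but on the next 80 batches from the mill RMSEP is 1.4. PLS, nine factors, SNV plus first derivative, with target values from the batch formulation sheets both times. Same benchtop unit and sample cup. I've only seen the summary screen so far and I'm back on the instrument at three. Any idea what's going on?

My best bet is that cross-validation was optimistic. Batches of one recipe share a formulation value, so if they were split across folds, nine factors can learn to recognise recipes and then fail when recipes or ingredients change. The sheets also give intended protein, so the NIR may be seeing real deviations.

At three, export the 80 predictions, plot residuals by recipe and date, and check bias, SEP and spectral outlier statistics.

- If errors cluster in new recipes or spectral outliers, the calibration is too narrow or overfitted. Cross-validate leaving out whole recipes, reselect the factor count and add the new feeds. An error near 1.4 on that rerun would largely explain the gap.
- If spectra look normal but residuals shift with an ingredient delivery, suspect the sheets. Ask the mill about substitutions and outdated ingredient protein values.
- If everything is offset, scan your check sample for drift and ask about grind, moisture and sample temperature.
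- If a few batches dominate, check their IDs and rescan them. Also check that ingredient weights on all the sheets are plausible and sum to the batch totals, since one or two badly wrong targets can inflate RMSEP. Correct only errors the mill's records confirm, and report RMSEP before and after.

Before adjusting bias, send 15 to 20 retained samples, both good and bad fits, for Dumas or Kjeldahl. If the lab agrees with the NIR, the sheets are at fault. Otherwise, rebuild on lab values from roughly 100 varied batches, keeping later ones for testing.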